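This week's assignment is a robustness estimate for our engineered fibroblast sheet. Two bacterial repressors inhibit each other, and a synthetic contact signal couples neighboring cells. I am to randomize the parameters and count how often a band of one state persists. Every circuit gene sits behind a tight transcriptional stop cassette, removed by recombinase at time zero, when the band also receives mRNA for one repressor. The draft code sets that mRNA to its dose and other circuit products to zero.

Do those zeros leave out anything the cells really contain? They would if some regulators were expressed before the clock started. Their simulated catch-up could then tip cells into the wrong state, and I would need to solve their steady levels for each parameter set and begin there.

But the stop cassettes keep every circuit gene silent until time zero, and fibroblasts have no native versions of these proteins. The buildup from nothing really happens in the dish. The draft is right, and preloading repressors would skip part of the process I am meant to test.

I'll keep the delivered mRNA in the band and all other circuit products at zero. Then I'll draw the parameters, integrate over the length of the experiment, and count runs where the band stays in its state without spreading, using thresholds chosen in advance. If an early race between the repressors destroys the band, that counts as a failure of the design. My report will give the fraction along with the equations and sampling ranges.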